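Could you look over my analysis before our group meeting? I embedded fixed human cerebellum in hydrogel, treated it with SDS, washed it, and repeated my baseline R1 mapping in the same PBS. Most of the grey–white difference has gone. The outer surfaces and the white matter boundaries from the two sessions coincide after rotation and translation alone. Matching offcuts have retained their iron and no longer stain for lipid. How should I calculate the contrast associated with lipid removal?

A quick subtraction would overstate the role of lipids if the tissue had expanded and diluted what remained. That is when I would shrink it back with 47.5% 2,2′-thiodiethanol and rescan. However, your inner and outer boundaries align without scaling, so both compartments have kept their size and your existing scans suffice.

Go ahead with the same regions on both maps. Find the white-minus-grey R1 difference in each, divide the later difference by the earlier one, and subtract from one. You can reasonably present that as the contrast lost with lipid extraction.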